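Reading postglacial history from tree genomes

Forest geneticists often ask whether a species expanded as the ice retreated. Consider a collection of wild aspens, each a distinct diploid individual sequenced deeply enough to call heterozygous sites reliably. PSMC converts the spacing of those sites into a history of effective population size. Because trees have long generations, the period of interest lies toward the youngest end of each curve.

Time intervals should be chosen tree by tree. Subdividing the first interval can erase an artificial peak in one aspen yet manufacture one in another, so no uniform setting is dependable. Analyze each genome with the undivided `"4+25*2+4+6"` as well as `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Superimpose the results and retain the curve in which lone recent steps protrude least above their neighbors. A spike missing from any version is probably artificial. This practice rests on evidence from a single mammal and cannot rescue the latest thousand or so generations, so compare the outcome with a multi-genome method.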